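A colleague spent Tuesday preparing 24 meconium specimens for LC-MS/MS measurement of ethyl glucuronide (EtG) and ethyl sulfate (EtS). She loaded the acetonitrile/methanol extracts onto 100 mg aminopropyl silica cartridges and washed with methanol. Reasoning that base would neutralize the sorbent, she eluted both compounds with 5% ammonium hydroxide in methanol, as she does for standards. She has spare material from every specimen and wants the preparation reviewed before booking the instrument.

Her eluent recovers standards well, but also releases meconium interferences. She should load fresh extracts, wash with methanol, dry the cartridges, and elute with 5:95 ammonium hydroxide (25% stock)/acetonitrile. In acetonitrile, ammonia releases EtS while EtG and the interferences stay bound. Only then should she wash with 1% formic acid in methanol, which removes interferences without stripping EtG, followed by methanol. After drying again, she can collect EtG with 3% formic acid in methanol. Each portion is 1 mL. The two fractions must be evaporated separately to avoid forming signal-suppressing ammonium formate.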